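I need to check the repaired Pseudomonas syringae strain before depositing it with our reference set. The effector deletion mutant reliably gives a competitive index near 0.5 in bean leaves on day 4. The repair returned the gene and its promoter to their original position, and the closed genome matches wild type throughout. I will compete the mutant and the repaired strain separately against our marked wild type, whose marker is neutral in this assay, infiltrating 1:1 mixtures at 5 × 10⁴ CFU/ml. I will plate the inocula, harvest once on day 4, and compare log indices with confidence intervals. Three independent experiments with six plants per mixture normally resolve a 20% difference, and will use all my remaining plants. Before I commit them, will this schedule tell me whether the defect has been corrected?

The defect I am trying to correct is twofold, and this design normally resolves a 20% difference. On a log scale, the gap between 0.5 and 1 is at least three times that resolution, so a fully repaired strain and an unrepaired one should separate clearly. A residual defect of a few percent would escape me, but that limits the wording of my conclusion without undermining the test.

Could the wild type hide a failed repair? Effectors act on the plant, so bacteria that suppress its defenses can help defective neighbors, especially at high density. My inoculum is dilute, however, and the deletion mutant reliably shows its disadvantage with wild type in the same leaf. I am also running that mutant in every experiment. If these plants or conditions masked the defect, its index would rise toward 1 and warn me.

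A single harvest cannot show the shape of the growth curve, and a slow strain might catch up once its competitor levels off. Yet day 4 is exactly when the known defect is reliably visible, so catching up does not erase it by then. Because sampling is destructive, spreading my plants over more days would take replication from the comparison I need and spend it on kinetics that I do not.

Little else could push the ratio in a misleading direction. Plating the inocula corrects for imperfect mixing, and the marker is neutral in this assay. The gene is back in its own position under its own promoter, so there is no plasmid to lose or extra copy to overexpress. The closed genome also leaves little room for a compensating mutation elsewhere.

I am confident that the schedule can answer the question, and I will commit the plants as planned. I expect the mutant near 0.5 and the repaired strain near 1. If the repaired strain clearly exceeds the mutant and its interval sits tightly around 1, I will deposit it as corrected to within the resolution of the assay.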